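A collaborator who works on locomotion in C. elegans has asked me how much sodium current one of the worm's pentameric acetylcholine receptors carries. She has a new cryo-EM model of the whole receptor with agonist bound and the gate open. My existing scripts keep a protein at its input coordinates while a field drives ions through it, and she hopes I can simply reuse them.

I can reuse the scripts, but they need different input coordinates. Even with the gate open, the extracellular subunits may be packed tightly enough to pinch the entrances between them. Preserving that packing could cost most of the inward current and invent rectification.

After releasing the backbone gradually, I will run about four 1 µs simulations without voltage, keeping only weak tethers on the agonist. Tens of nanoseconds would be too short. When domain RMSDs, hydration and opening sizes stop drifting, I will pick at least two representative frames whose pores remain wet, before knowing how they conduct.

Those frames go into my scripts, each restrained to itself at 5 kcal/mol/Å² on the backbone. I will run at least three 150 ns repeats at each of 0, ±100 and ±250 mV, take current as net charge over time, and fit inward and outward slopes separately.

I know of no validation for this receptor, and outward current may overshoot. I will therefore run her original model too and ask for recordings at both polarities.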